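An inhibitor that suppresses two contributors to an outcome makes the intended one appear to do the work of both.

Honey, for example, inhibits bacteria partly through peroxide and partly through methylglyoxal. The enzyme catalase is added to destroy the peroxide, but it can soften methylglyoxal's effect as well. The difference between treated and untreated honey can therefore exceed what its peroxide was doing.

Similarly, amyloid clusters that puncture membranes arise both in solution and on fibril surfaces. An inhibitor of the surface route can also inactivate clusters born in solution, which then seem to have come from fibrils. In both fields, confirming that the inhibitor hits its target does nothing to expose the error.

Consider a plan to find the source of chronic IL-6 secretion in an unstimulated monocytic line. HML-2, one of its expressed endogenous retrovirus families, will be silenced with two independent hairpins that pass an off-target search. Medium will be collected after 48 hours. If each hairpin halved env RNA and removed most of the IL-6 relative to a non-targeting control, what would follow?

A source is again being identified by what vanishes under treatment, and whatever vanishes alongside it will be counted in. The hairpins are the inhibitor, while other retroviral families correspond to methylglyoxal or the solution-born clusters. HML-2 might be declared the main supplier of inflammatory RNA while providing little of it. One difference matters: the spread may arise from losing the target itself, so a second reagent would simply reproduce it.

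Silencing one retroviral family can lower distant ones, possibly because interferon or NF-κB signaling to their promoters subsides. This rests on little evidence and needs testing in each system. Before concluding, quantify about five other expressed families, including ones unlike the guides, with primers that exclude HML-2 and with no-reverse-transcriptase controls. Calculate 2^(−ΔΔCt) for each hairpin. If confidence intervals exclude meaningful decreases, claim specificity among those families. If others decline, conclude that IL-6 falls when targeting HML-2 reduces the expression of several.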